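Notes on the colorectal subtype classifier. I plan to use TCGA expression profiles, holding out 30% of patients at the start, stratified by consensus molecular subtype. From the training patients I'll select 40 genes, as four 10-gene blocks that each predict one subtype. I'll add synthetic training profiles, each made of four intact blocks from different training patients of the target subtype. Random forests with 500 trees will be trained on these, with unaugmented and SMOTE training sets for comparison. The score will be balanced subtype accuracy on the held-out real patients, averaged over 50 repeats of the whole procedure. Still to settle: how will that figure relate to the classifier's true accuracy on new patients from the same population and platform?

Holdout validation was developed for independent cases drawn from one population, with test cases playing no part in building the model. These data fit that description, provided each patient contributes one profile and any fitted preprocessing uses training patients only. The split precedes gene selection and augmentation, and is redone in every repeat.

Recombining blocks assumes that they are roughly independent within a subtype. Tumours only partly satisfy this, since purity and stromal content affect several blocks together. Stitching could therefore erase correlations and patient-level links to stage or survival. That would matter if the synthetic profiles were used to study those variables, but subtype is the only target here. Any harm to subtype prediction will appear in the score, because the test patients are real.

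Consensus subtypes are themselves derived from expression, so accuracy means agreement with those assignments. New patients would be judged by the same standard, so this adds no optimism among tumours with an assignable subtype.

The average should therefore be an approximately unbiased estimate of balanced accuracy on new patients from the same population and platform, for all three training schemes. It may slightly understate the performance of a final classifier trained on all patients, since each repeat uses only 70%.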